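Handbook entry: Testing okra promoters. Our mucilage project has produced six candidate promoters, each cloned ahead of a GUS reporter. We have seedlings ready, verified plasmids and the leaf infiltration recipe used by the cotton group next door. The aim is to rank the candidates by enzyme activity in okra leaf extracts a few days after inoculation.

People normally borrow the Agrobacterium strain along with the recipe, but a poor match to the host can make working promoters look silent. LBA4404 gives around tenfold more signal than GV3101 in cotton cotyledons, yet can give almost none in other species. Establish the order for okra yourself.

1. Put one reliably active promoter driving intron-containing GUS into LBA4404, EHA105 and GV3101. The intron prevents bacterial expression from counting.
2. Inoculate at least three plants per strain identically, because pieces of one leaf are only technical replicates.
3. Express activity as 4-MU per minute per milligram of protein, subtracting each strain's own promoterless control to remove background.
4. Measure a validated okra wound marker against a stable reference gene in inoculated and untreated leaves, since stronger expression can bring more stress.
5. Adopt one strain for all six candidates so they remain comparable. Take the strongest if detection is limiting, or a gentler one with adequate signal for stress-responsive promoters.
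6. Try 0.01% Tween 20 before Silwet L-77, which heightens the wound response in cotton. Confirm their effects in okra.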